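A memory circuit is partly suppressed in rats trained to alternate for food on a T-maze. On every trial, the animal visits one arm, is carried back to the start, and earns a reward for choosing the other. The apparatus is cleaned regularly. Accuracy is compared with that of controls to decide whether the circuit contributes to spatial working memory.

On a stationary maze, avoiding the visited place and avoiding the visited physical arm produce identical choices. Arm recognition can therefore mask weakened spatial memory, and cleaning leaves visual and tactile features intact. It follows that arm identity must stop predicting reward. Alongside standard trials, rotate a symmetrical cross maze between sample and choice, unpredictably by 90° or 180° in either direction. Always start from room south, block north, and reward the room location opposite the sample. Give at least four drug-free rotation sessions first, then test suppression in both versions with matched delays.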